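Dialysis is meant to clear small molecules from a purified protein. Yet a shortened DNA-unwinding enzyme can emerge from an overnight dialysis still working without added ATP, its usual fuel. It probably carries bound nucleotide through the preparation, and so appears independent of something it needs.

Screens of bacteria that support mosquito larvae can mislead similarly. Given in large numbers, metabolic mutants can sustain development as well as normal bacteria. Larvae digest the inoculum, which probably provides the nutrients that the missing pathway would have supplied.

In both cases, a condition thought to lack an input seems to receive it by another route, and the input looks unimportant.

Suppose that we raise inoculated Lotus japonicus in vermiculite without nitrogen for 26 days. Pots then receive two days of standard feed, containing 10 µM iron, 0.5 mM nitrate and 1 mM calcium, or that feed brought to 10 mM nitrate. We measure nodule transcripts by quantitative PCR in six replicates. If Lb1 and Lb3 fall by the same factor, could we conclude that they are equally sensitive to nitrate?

The standard feed, like the enzyme preparation or the inoculum, brings the input into the reference condition. Both responses will be understated, and here unequally. Although 0.5 mM nitrate permits nodulation, two days of it lowers Lb1 by about 60% and Lb3 by about a third. Equal apparent falls would therefore conceal stronger repression of Lb1. There is no need for an equivalent of further dialysis, since we can just leave the nitrate out.

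1. Keep plants nitrogen-free from inoculation, and keep controls so until harvest.
2. For the last two days, give separate groups 0, 0.5 or 10 mM KNO₃, or 10 mM KCl.
3. Harvest at one age and assay each gene separately.
4. Compare genes by their fold changes against the 0 mM group, reporting 0.5 mM as a treatment.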